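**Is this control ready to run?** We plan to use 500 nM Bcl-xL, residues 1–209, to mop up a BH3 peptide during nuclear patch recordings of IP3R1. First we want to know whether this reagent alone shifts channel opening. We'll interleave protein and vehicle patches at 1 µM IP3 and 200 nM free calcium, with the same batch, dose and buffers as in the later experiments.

**Best answer:** You are testing a shortened protein against a membrane target. Removing a protein's attachment to its normal surroundings can weaken it, which misleads anyone who takes the fragment to represent the whole. Bcl-xL is such a case: unlike purified Bcl-2, it needs its C-terminal anchor to inhibit IP3R1 at these doses, although it folds well without it. A claim about native Bcl-xL would require full-length protein, with its tail verified and its activity checked on liposomes.

Your fragment, however, represents only itself. You are asking whether this batch at this dose disturbs your recordings. If it does nothing because it lacks the anchor, that is still the correct answer for your purposes.

Run the interleaved patches as planned, compare open probabilities, and report the difference and its uncertainty as applying to 500 nM Bcl-xL(1–209).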